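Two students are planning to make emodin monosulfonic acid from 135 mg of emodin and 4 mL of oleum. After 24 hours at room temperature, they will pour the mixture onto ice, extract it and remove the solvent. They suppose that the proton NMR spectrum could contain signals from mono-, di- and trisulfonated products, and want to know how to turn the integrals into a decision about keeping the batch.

Stir the crude in acetonitrile/hexane for three hours at room temperature, and decide from a second spectrum. In that time, the di- and trisulfonated products in worked-up emodin/oleum crude lose their extra groups to leave one monosulfonic acid, obtainable in about three-quarters yield.

An integral is proportional to the amount of a compound times the number of protons behind the signal. With an internal standard and full relaxation between scans, it follows that n = n(std) × [I/N] ÷ [I(std)/N(std)], where n is moles, I is the integral and N is the proton count. This describes only the moment of measurement. Losing sulfonic acid groups preserves the emodin skeleton, so clean conversion requires that mono gained = di lost + tri lost. Measure one weighed portion fresh, and an equal portion after stirring and complete evaporation without heating.

One student asks, "Can we count on that working for our flask?"

You should expect it, since this is the very reaction in which it happens, although your batch's timing could differ. If conversion is partial, follow it longer, and if emodin itself appears, stop sooner. Once the monosulfonic acid has replaced the others, purify it.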